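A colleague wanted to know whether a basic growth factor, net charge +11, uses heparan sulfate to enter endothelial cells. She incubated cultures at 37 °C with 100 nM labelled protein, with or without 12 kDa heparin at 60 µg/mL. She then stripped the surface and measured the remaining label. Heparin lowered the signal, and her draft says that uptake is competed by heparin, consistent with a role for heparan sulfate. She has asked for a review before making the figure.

Most people would normalize to protein alone and read the drop as competition, and here that is correct.

That reasoning becomes unreliable when protein outnumbers the binding sites on long heparin chains. The chains can then collect it into large aggregates, and uptake at 37 °C may rise severalfold, probably through endocytosis. It may also fall, so those conditions call for a dose series. A short calculation shows that her experiment is far from them.

First, convert heparin to chain concentration. Dividing 60 µg/mL by 12 kDa gives 5 µM. With protein at 0.1 µM, the protein-to-chain ratio, R, is 0.02.

Second, estimate how many proteins a chain can hold. It carries about 55 negative charges, and dividing by 11 gives a capacity, n, of roughly five.

Third, compare the two. A competition control should start at R of n/3 or lower, which here is about 1.7. Her ratio is some eighty times below that, so even a sizeable error in the charge estimate would leave heparin in large excess. She has no need to search for a crossover, and no increase to investigate with light scattering, cold incubations or short fragments.

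She can finish in the usual way. She should subtract the background from untreated cells, correct for cell number, and express the heparin condition as a percentage of protein alone within each independent experiment. The figure should show those values with their mean and confidence interval. Its legend should give both concentrations, the chain mass and the temperature.

Her sentence can stand. It is appropriately cautious, since competition by a soluble sugar does not by itself identify the binding partner on the cell. If she later wants to state that heparan sulfate is required, heparinase treatment or deficient cells would test that directly.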